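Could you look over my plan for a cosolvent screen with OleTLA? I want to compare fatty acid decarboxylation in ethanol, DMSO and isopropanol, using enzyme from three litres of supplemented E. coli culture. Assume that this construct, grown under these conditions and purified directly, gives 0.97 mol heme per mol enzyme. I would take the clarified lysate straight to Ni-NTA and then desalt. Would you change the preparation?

Your plan is sound. Strongly overexpressed CYP152 decarboxylases usually outrun the heme supply in E. coli and purify about half loaded. In that situation I would incubate the clarified lysate for 16 hours with hemin, at 0.02 mg per mg total protein, to reach roughly three quarters. At 0.97 heme per molecule under the very conditions you will use, your enzyme has almost no vacant pockets, so the additional day would buy you nothing. Keep the culture conditions the same, purify directly and start the screen.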